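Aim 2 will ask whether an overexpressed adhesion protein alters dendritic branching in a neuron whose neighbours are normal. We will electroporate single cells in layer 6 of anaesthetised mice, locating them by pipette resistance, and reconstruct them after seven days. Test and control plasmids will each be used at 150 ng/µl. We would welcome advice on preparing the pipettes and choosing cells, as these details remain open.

The proposal treats delivery as though only DNA crosses the membrane. Pores that pass a plasmid also pass salts, so the vehicle is part of the treatment. One that resembles extracellular fluid might injure an opened cell by disturbing its ion balance, although this has not been demonstrated.

Left unspecified, your vehicle will probably be saline or ACSF, since the tip sits outside the cell. In mouse cortex these give convincing contacts yet leave essentially nothing labelled. The evidence comes from a single laboratory, but you risk losing both groups without any warning during surgery.

Write potassium gluconate internal solution into the aim for both plasmids: 125 mM potassium gluconate, 20 mM HEPES, 10 mM NaCl, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. State that the advance ends once resistance is 8–10% over baseline. Accept a cell only if it fires, either spontaneously or in response to brief 10–200 nA pulses, and examine two or three brains before committing the full cohort.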